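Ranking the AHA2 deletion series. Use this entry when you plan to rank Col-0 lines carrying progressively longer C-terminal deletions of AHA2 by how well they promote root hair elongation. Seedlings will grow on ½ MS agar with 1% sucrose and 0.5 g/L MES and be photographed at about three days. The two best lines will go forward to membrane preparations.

Rank the series on both standard plates and 10 mM MES before choosing any line. Activated truncations acidify weakly buffered agar enough to make their hairs shorter than wild type, whereas on strong buffer their hairs are longer. Standard plates alone could make you discard the active constructs.

1. Adjust both media to pH 5.7 and equalize potassium, since the extra MES takes more KOH.
2. Sow every line beside Col-0 on replicate plates of each, so that each medium has its own baseline.
3. Measure fully grown hairs at one seedling age, so that age cannot pass for a buffer effect.
4. Subtract the Col-0 mean from each line's mean on each medium and test the genotype-by-buffer interaction. Count seedlings or plates as replicates, because hairs sharing a root aren't independent.
5. If a difference is unchanged, check with a root-surface pH microelectrode that the buffer holds before seeking another cause.

Where differences shrink or reverse, record both rankings as dependent on buffering, and reject no line for short hairs on standard plates alone.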